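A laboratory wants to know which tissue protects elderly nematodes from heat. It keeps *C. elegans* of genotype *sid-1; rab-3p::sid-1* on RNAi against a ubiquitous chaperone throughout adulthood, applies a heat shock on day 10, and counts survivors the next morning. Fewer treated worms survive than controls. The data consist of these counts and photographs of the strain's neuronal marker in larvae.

Feeding RNAi acts wherever the rescuing transgene has made cells responsive, at any age before scoring. The survival difference therefore reflects all tissues silenced up to day 10.

Divide that period in two. Early on, *rab-3* expression is essentially neuronal. From about adult day 5, it can include the intestine. The counts merge both periods, so neuronal loss, intestinal loss and combined loss can all produce the same data. Larval photographs describe only the start, and removing the transgene removes both routes together.

Separating the explanations requires two further measurements. First, feed this strain RNAi against a fluorescent reporter present in neurons and gut, and quantify each tissue on days 1, 5 and 10. Use RNAi-competent and unrescued controls, and subtract autofluorescence from age-matched nontransgenic worms. This matters because late expression is documented in few lines and may vary.

Second, repeat the heat shock after verified intestinal knockdown with *nhx-2p::rde-1* rescue. Similar sensitivity leaves the gut a sufficient explanation, while unchanged survival supports neurons. Without these measurements, both tissues remain candidates.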